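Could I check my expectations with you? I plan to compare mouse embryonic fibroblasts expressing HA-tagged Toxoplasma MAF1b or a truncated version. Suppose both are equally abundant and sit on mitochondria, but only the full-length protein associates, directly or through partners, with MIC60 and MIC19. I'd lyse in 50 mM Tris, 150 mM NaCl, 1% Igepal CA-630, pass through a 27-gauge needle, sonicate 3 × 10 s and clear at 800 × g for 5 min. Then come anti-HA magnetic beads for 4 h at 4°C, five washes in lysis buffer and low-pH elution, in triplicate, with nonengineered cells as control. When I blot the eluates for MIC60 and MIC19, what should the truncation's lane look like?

Let's follow the truncated protein into the tube. It sits on mitochondria, so if those survive lysis, the beads could pull down MIC60 and MIC19 as passengers. An 800 × g spin wouldn't remove mitochondrial fragments, and our nonengineered control wouldn't reveal this, because it has no tagged bait.

But how much membrane survives? We have 1% Igepal, far above its critical micelle concentration, plus needle shearing and sonication. At ordinary lysate concentrations, that should dissolve both mitochondrial membranes. We then collect the beads magnetically, so debris isn't pelleted with them, and wash five times in detergent. To mimic binding, substantial pieces containing both outer-membrane bait and inner-membrane MICOS would have to survive all that, which is unlikely. Blotting for an unrelated inner-membrane protein such as COX IV would be an easy confirmation.

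So we should expect the truncation's lane to show little or no MIC60 or MIC19, much like the nonengineered control, while the full-length lane shows both. With comparable HA recovery in the two eluates, we can read that as loss of the association, whether direct or through partners.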